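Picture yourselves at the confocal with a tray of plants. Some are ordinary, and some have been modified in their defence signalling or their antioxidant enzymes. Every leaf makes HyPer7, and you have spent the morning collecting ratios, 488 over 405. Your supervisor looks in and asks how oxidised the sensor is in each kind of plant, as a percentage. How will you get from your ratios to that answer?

You need a floor and a ceiling, and the floor is where you can go badly wrong. You'll reach for DTT. But a leaf reacts to being flooded with reductant, probably by making peroxide. With salicylic acid depleted, or peroxidase overexpressed, the sensor can end up more oxidised. Call that zero, and you've manufactured a genotype difference.

We know this from only one species and one dose, so ask your own leaves. Run 10 millimolar DTT beside mock, for three minutes, in every group and compartment. If the ratio doesn't drop, that reading is out.

Next, send ascorbate peroxidase to the sensor's compartment and check it against leaves without it. Keep DTT away from that tissue. Your floor is whichever single treatment dependably goes lowest. Your ceiling is saturating peroxide at three minutes, without the added enzyme. Subtract the floor from your ratio, divide by ceiling minus floor, and multiply by a hundred.

If one genotype has no floor, give everyone the wild-type endpoints and say so. If the ceilings differ too, stay with ratios relative to wild-type mock.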